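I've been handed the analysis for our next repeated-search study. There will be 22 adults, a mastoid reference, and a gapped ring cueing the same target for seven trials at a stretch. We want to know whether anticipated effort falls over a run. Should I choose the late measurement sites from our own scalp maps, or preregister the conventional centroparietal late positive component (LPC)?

Preregistering means naming a wave before I see it, which goes wrong if my stimuli put a different wave in its time slot. That can happen in this very task when the cues are object photographs. A frontocentral negativity fades over repetitions, voltage rises, and the LPC label turns that into apparently increasing effort.

But my cues are gapped rings, the kind of simple shape for which the declining LPC is established. Whatever makes photographs different, I'm not taking the measure beyond the conditions where it works, and choosing sites afresh would gain me little.

I'll preregister conventional LPC scoring, test repetition with a Greenhouse–Geisser-corrected ANOVA, and read a decline in the usual way, as consistent with falling load or anticipated effort.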